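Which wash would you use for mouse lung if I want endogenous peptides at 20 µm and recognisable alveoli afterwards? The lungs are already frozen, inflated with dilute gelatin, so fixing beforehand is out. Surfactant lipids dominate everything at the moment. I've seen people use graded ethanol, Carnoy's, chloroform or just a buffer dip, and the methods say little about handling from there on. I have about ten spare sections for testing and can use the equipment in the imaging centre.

I'd use cold 70% ethanol for 30 seconds, 100% ethanol for 30 seconds, chloroform for 30 seconds in a fume hood, then two 30 second changes of dry ethanol. Chloroform removes the surfactant that ethanol leaves, while a buffer dip mainly removes salt. Carnoy's clears lipids well, but its acid risks losing small peptides.

Drying matters as much as the wash, because surface tension can tear alveolar walls. Ask whether the centre has a critical point dryer that takes your slides, and load them still under ethanol. Use about 10 to 15 CO2 exchanges, heat to 35 to 40 °C and vent slowly. Failing that, freeze-dry from tert-butanol.

Mount 10 to 12 µm sections on polylysine-coated ITO slides. Use two each for ethanol alone, the chloroform sequence and a 60 second Carnoy's step in place of chloroform, air drying one and critical point drying the other. Keep one unwashed as a reference and three to repeat the winner.

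Photograph them wet, dry and after spraying CHCA (5 mg/mL in 50% acetonitrile, 0.1% TFA) in light passes. Choose the prep with the most peptide peaks, least lipid at m/z 700 to 850 and intact septa on H&E afterwards. Include a gelatin-only area to identify background, and expect 20 µm pixels to show airspaces without resolving the thin walls.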